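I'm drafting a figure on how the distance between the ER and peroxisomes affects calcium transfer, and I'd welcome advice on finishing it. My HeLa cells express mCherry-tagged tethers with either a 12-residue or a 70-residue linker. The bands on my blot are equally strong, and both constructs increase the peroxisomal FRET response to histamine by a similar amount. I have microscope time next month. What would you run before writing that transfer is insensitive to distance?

I would first remove the native bridge. With ACBD5 holding the organelles together, two tethers can look alike even if only one can restore uptake after detachment.

Combine control or ACBD5 siRNA with each tether and a non-bridging construct. Give siRNA 72 hours before imaging and plasmids 24 hours before. Confirm knockdown by blot, and look for faster peroxisome movement before stimulation.

Your equal bands do not show where the proteins went. One linker may target poorly, while another gathers peroxisomes beside the nucleus. Measure peroxisomal mCherry and distance from the nucleus in every cell, and compare constructs where those values overlap.

Apply 100 µM histamine without external calcium, allow recovery, then add 1 mM calcium. Knockdown should mainly weaken the first response. Report baseline, peak and rise, and repeat with a cytosolic sensor. Test the tether-by-knockdown interaction across independent transfections.

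This approach has limited evidence behind it, so run a pilot. Describe any difference as a construct effect unless electron microscopy shows distinct gaps with comparable targeting, position, contact extent and cytosolic signals.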